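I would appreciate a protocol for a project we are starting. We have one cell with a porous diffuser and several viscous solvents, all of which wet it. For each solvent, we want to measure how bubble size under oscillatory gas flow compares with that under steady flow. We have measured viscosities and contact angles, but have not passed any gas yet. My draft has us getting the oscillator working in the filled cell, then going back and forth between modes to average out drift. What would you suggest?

Build the protocol around finishing each solvent's steady measurements while the diffuser is still untouched by oscillation. Both your warm-up and your switching would spoil that reference. Backflow probably carries solvent into the pores, and you may find steady bubbles about a third smaller afterward, making the oscillator look weaker than it is. A brief pause will not help, because recovery takes around thirty minutes and may require drying.

First, assemble the cell with a clean, dry diffuser and use only steady gas for setup. Tune the oscillator with the cell valved off.

Second, allow the size to stabilize and collect the whole baseline. Make this block about as long as the oscillatory one, and fit its slope to estimate drift.

Third, begin oscillating, adjust to the same mean flow at the cell outlet, and collect all oscillatory data once the size is stable.

Fourth, if the schedule permits, resume steady flow and sample for well beyond thirty minutes. This is a third condition, indexed by time since the switch. It must not enter the baseline or any drift correction.

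Fifth, take the number-mean diameters before, during and after oscillation as S, O and P. Report the reduction as 1 − O/S and the carryover as 1 − P/S, checking that projected drift is much smaller than S − O. Compare histograms as well, since an affected diffuser tends to give something between the two distributions. A washout is adequate only if mean and shape both return within the baseline's scatter.

Finally, drain, clean and dry the cell and diffuser before each new solvent or replicate. For replicates, confirm that the starting baseline is reproduced. One fill provides one run, however often you record it.

Support for this effect comes from very limited equipment, so include a steady-only run of equal length if solvent allows. Viscosity alone will not tell you which liquids are affected. Switch back and forth only where you have shown carryover to be negligible.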